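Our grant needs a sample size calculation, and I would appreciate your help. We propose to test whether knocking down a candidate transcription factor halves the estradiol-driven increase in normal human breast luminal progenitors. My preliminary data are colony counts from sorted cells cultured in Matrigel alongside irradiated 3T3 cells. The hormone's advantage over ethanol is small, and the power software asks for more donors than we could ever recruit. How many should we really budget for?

Redo the pilot without fibroblasts in the gels before choosing a number. They increase progenitor frequency on their own, which can reduce an approximate doubling by estradiol to a sliver. You are probably asking the software to detect half of that sliver.

1. Preculture cells from several donors for three days, sort, and introduce the control or knockdown construct. Verify knockdown and measure each population's input colony frequency.
2. Plate 50,000 progenitors by themselves on 50 µL of growth factor-reduced, phenol red-free Matrigel in 96-well format. At this density they can last two weeks unsupported, but check survival after your manipulation.
3. Grow them for one week in phenol red-free SF7 plus 100 µg/mL bovine pituitary extract.
4. For the second week, omit extract and supply ethanol, 10 nM estradiol, 500 nM fulvestrant, or estradiol plus fulvestrant.
5. Recover the cells and assay all groups identically on feeders. Divide colonies by epithelial cells plated. In control cells, look for an ethanol value close to input and a gain that fulvestrant abolishes.
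6. Rest extra established gels for 48 hours in phenol red-free medium with 5% charcoal-stripped serum. Read PGR, GREB1, H19 and ESR1 together 24 hours after adding estradiol or ethanol, and consider a seven-day exposure too. PGR generally goes up, though not in every lab, so keep cultures whose only fault is flat PGR and TFF1.
7. For each donor, subtract the knockdown's estradiol gain from the control's gain. Enter the standard deviation of these differences into a paired t-test power calculation, with half the mean control gain as the target effect.

Do not simply assume a doubling in the grant. The evidence is sparse, labs disagree, and density may contribute. Test the masking with parallel wells containing the same progenitor number plus 200,000 feeders, and budget from your own estimates.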